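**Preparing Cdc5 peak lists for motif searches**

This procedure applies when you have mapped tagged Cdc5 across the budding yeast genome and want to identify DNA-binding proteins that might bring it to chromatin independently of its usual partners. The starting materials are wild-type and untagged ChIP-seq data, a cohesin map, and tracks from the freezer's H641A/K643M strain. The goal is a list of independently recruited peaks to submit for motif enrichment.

The usual approach is to submit every peak that survives H641A/K643M, but this fills the list with ordinary docking sites. That allele alters only the polo-box's phosphate pincer. Expect it to keep about 50–70% of the signal at cohesin sites, even though recruitment there depends almost wholly on docking.

1. **Define the list with a cleft mutant.** Use W517F/V518A/L530A, or alternatively W517F/H641A/K643M. Both alter the peptide-binding cleft and nearly abolish recruitment to cohesin. This choice affects the list more than any later step.

2. **Cover it with repressible wild-type CDC5.** The triple cleft mutant cannot support growth. Express the tagged allele from its native promoter, arrest in G1, repress for about 30 minutes, and release into a G2/M arrest with repression maintained.

3. **Blot for the tagged proteins.** Their levels must match, because a scarce protein loses peaks regardless of docking.

4. **Check several arm cohesin sites before sequencing.** From ChIP/input, compute (mutant − untagged)/(wild type − untagged), which should approach zero. Centromeres report poorly because they carry little Cdc5 relative to cohesin.

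5. **Verify docking from the partner's side.** Cleft substitutions could impair folding, so lost signal alone does not establish dependence on phosphorylation. Change Scc1 serines 183, 194, 195, 219 and 220 to alanine together, and confirm that Cdc5 leaves while Scc1 stays on chromosomes. Mutating only Cdk consensus sites leaves recruitment intact.

6. **Submit the peaks that persist in the cleft mutant.** Apply the same formula across the genome. Expect subtelomeric signal among the survivors, which are the reasonable candidates for another route.

The expected sizes are approximate and rest on Cdc5 and cohesin alone. For another partner or species, compare pincer and cleft alleles in cells before sorting peaks.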